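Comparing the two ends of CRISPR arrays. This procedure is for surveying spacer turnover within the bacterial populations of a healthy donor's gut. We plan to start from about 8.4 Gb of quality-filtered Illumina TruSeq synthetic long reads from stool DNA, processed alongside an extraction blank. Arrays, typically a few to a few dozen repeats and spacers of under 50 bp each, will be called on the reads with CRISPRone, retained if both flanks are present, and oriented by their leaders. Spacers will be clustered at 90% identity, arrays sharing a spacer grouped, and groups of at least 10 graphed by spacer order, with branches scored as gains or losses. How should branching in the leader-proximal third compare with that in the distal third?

Branching should be greater in the leader-proximal third. New spacers are normally inserted beside the leader, so lineages differ there in their recent acquisitions while sharing older spacers towards the distal end. Deletions add branches mainly within the array.

Could the synthetic reads create this pattern themselves? Each is assembled from short reads of an amplified fragment, so repeats might be collapsed or spacers skipped. However, these repeats are under 50 bp, shorter than the underlying reads, and the distinct spacers on either side fix their order. Assembly within small barcoded pools also limits mixing between strains, and requiring both flanks excludes truncated arrays. An occasional PCR or assembly deletion may survive, but it would have no reason to favour the leader end and could not invent a new spacer. Clustering at 90% identity absorbs ordinary base errors.

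The expectation therefore holds. Groups that are actively acquiring spacers should fan out near the leader and converge on a conserved distal backbone, while inactive groups may show little branching at either end.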